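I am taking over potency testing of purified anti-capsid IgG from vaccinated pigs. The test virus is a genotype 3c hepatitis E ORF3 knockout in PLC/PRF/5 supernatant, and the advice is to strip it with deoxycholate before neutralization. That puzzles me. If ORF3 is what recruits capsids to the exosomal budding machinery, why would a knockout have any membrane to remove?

The answer is that PLC/PRF/5 cells do not need ORF3 to release membrane-wrapped virus. They shed the 47832c start-codon mutant at close to wild-type RNA levels, with a detergent-sensitive quasi-envelope covering its capsid epitopes. Where that membrane comes from is unsettled, with the trans-Golgi network being one possibility. Deoxycholate dissolves it whatever its source, and the capsids stay infectious.

The shielding makes strongly neutralizing boar and rabbit sera look negative. My pig IgG has to reach the same capsid, so I should assume that untreated virus would make a good batch fail.

I will start by clarifying the supernatant for 7 minutes at 3,220 × g and putting an untreated aliquot aside. The remainder gets 10% (w/v) aqueous sodium deoxycholate to 1%, followed by 2 hours at 37°C and 10 minutes at 3,320 × g in a 50,000 molecular weight cutoff polyethersulfone ultrafilter. I will set the dose from the infectious titer of the stripped virus and measure each batch's potency against it in fourfold IgG dilutions.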